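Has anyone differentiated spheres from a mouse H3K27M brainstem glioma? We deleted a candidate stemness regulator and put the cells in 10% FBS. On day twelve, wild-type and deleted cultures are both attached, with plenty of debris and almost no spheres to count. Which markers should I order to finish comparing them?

Keep those flasks going before ordering anything. Day twelve probably falls within the die-off, after which controls may regrow spheres while knockouts stay flat. Continue serum to at least weeks four to five, replacing half the medium twice weekly and returning anything floating. Then count floating spheres in ten random fields per flask.

Run markers on floating and attached cells separately, as attached controls can switch the regulator off and mimic your deletion. This approach comes from limited work in H3K27M lines, so check that your mouse controls actually rebound.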